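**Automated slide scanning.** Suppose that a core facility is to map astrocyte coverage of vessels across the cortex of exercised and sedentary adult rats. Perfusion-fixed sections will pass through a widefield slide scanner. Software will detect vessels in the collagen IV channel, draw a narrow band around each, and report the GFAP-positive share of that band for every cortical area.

Software can score only the vessels it detects. In adult rat cortex fixed by perfusion, collagen IV is very often dim or undetectable along GFAP-rich segments, even in healthy animals and after pepsin digestion. Undetected segments receive no band, and scanning more sections simply repeats the omission. How this shifts the coverage figure is unsettled, because gaps without GFAP are easy to overlook.

Before the batch run, take spare sections from both groups to a confocal microscope. Label GFAP, collagen IV and an endothelial marker that withstands retrieval without breaks. Using z-stacks, compare the collagen-negative share of GFAP-rich and GFAP-poor segments of similar diameter and depth.

Where gaps appear, the first remedy to try is detection from an independent vessel channel. Establish in the facility's rats that this label is uninterrupted and leaves GFAP staining intact. Neither property is automatic: in mice, intravascular tomato lectin leaves considerable vessel area unmarked, while fluorescent gelatin perfusion shrinks the GFAP-positive area. Start the batch when the detection channel meets both requirements.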